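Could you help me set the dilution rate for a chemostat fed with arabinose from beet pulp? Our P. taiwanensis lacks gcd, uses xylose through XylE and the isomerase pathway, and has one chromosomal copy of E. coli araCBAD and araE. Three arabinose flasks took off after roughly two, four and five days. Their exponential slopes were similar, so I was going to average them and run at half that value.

Hold off on that average, because it may describe mutants. Takeoff scattered over days suggests that each flask waited for a variant to emerge. In this background, araE can impair arabinose growth even as one copy under its own promoter.

1. Streak out each flask and retest colonies on arabinose beside the original stock. Prompt growth after colony purification points to a heritable change.
2. Sequence the cassette in fast isolates from each flask. Independent stops or frameshifts in one gene argue for removing it.
3. If that gene is araE, rebuild the unevolved parent with only araC and araBAD, keeping their divergent promoter region. Existing uptake may well suffice.
4. Accept the explanation if the rebuilt clones match the isolates in both lag and rate.
5. Fit ln(OD) against time for the rebuilt strain in your feed medium, and start at a dilution rate of half that slope.

Experience with araE differs among labs, so rely on your own comparison. Also measure residual arabinose, since the low concentrations in a chemostat may call for weakly expressed additional transport.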